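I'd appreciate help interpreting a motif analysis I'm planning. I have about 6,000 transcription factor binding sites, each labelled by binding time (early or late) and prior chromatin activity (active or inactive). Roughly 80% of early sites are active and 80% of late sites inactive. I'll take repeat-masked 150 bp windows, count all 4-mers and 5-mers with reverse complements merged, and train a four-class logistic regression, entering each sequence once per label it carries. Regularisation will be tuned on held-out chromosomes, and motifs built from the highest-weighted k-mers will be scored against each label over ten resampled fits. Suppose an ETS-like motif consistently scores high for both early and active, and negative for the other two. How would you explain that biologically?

Let's ride along with the factor as it enters the nucleus. In its first minutes it samples DNA, mostly where nucleosomes have already been displaced. If a resident ETS protein keeps an enhancer open, our factor can land there early without ever cooperating with it. Closed sites must wait for remodelling. So the ETS motif could simply record the chromatin state before our factor arrived.

Can our model distinguish that from a timing effect? We enter each sequence once per label, so the early and active classes largely contain the same sequences. Nothing asks what predicts timing with activity held fixed.

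Let's put an illustrative motif in 40% of active sites and 10% of inactive ones, with no timing effect whatsoever. It then appears in 34% of early sites and 16% of late sites. We get positive scores for early and active and negative scores for the other two, exactly your pattern. A purely timing-related motif does the reverse trick. Held-out chromosomes and resampled fits share this overlap, so they faithfully reproduce it.

We therefore shouldn't infer a dual biological role. ETS marking previously active chromatin, with the early score inherited from label overlap, is the likeliest story, but this analysis cannot establish it. We should compare early with late within each activity class, and active with inactive within each timing class, or regress motif presence on both labels together, including GC content. With balanced classes, we have roughly 600 sites in each discordant group, which is plenty. Only an early association that survives this conditioning needs its own explanation.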